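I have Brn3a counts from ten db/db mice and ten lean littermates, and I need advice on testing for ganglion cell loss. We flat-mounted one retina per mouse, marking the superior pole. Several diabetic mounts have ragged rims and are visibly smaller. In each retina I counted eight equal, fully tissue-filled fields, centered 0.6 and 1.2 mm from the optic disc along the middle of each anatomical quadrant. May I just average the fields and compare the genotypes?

Yes, averaging is appropriate. Ragged rims cause trouble when density is taken over whatever tissue remains, since losing the thinly populated edge pushes the average upward. Your fields sit at the same distances and directions from the disc in all twenty mice, and all are filled with tissue, so the rims never enter the calculation.

Divide each count by the field area, average the eight densities for each mouse, and run Welch's t-test with ten values per genotype. Give the difference and its confidence interval as applying to the two distances you sampled.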